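Fluorescence anisotropy is meant to measure a protein in cell extract, using a glowing probe that tumbles more slowly once bound. I read that leftover DNA and RNA raise the signal too, probably by making the liquid more viscous. An extract rich in them seems to contain protein that isn't there.

My other reading was on mapping hearing in zebra finches through a gene that active neurons switch on. Song makes many birds hop, and hopping switches on the same gene, so movement areas get labelled auditory. In both methods there are two routes to one signal, and the experimenter has only one in mind.

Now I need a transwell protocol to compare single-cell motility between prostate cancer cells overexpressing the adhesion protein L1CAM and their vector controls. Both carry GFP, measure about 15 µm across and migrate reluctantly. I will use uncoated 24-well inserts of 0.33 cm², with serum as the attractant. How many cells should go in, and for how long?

I also have two routes to one signal. A cell may stay on top because it is slow or because its neighbours are holding it. Like the song, my treatment could set off both the response I want and another that I don't. A long, crowded run could make L1CAM look inhibitory even if it promotes movement. Adhesion is only the probable explanation, and I can't know in advance at what density my answer might flip.

I can't digest the nuisance away or exclude the offenders afterwards, so I will keep the cells apart. Seeding 2 × 10⁴ covers roughly 10% of the membrane. I'll try both lines at 4, 8 and 16 hours, look before swabbing, and fix as early as counts allow, while cells are mostly single. Scanty counts will call for more inserts. A matched set at 2 × 10⁵, analysed separately, should show whether crowding changes the ratio between the lines.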